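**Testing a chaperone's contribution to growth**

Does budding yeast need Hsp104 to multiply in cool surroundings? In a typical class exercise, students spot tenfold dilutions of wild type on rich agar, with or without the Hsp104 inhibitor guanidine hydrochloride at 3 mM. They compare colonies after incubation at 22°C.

Answering yes because treated colonies are missing would confuse drug toxicity with chaperone dependence. Guanidine has additional effects, and a dose well tolerated at 30°C can prevent growth at 22°C, especially from sparse inocula.

Titrate 0, 0.5, 1, 2 and 3 mM using the exercise's temperature and dilutions, with duplicates at 30°C. Evidence for a workable cold dose is lacking, so verify that any tolerated concentration still cures a prion reporter. Credit Hsp104 with the growth defect only if an untreated deletion strain shares it.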